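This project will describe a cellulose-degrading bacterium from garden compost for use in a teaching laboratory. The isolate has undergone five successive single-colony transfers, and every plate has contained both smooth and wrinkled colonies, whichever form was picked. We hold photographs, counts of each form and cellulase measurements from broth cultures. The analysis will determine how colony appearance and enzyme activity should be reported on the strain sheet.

An isolated colony can grow from two adhering organisms, so forms that outlast restreaking need not belong to one strain. We will therefore vortex single colonies in buffered sodium deoxycholate for five minutes at maximum speed, plate dilutions and test whether descendants breed true. Because this treatment is unproven for our isolate, we will check dilute concentrations against a detergent-free control, choosing one that both forms survive. Stable lines with distinct DNA fingerprints will be reported separately and reassayed. We will consider dimorphism only if the forms match genetically.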